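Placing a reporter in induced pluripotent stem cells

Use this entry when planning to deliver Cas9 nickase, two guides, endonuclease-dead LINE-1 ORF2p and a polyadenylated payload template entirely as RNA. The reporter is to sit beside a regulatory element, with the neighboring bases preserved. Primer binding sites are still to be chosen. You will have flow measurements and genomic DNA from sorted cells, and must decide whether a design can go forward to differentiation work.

1. Set both primer binding sites to 30 nt. At AAVS1 in HEK293T cells, a 13 nt first-strand site and a 17 nt second-strand site leave about half of first-strand junction reads with indels, even after sorting. Using 30 nt makes about four-fifths clean at similar efficiency, while 50 nt costs efficiency.

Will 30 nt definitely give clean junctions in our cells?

No. Accuracy varies by locus, and the effect of length in stem cells or with all-RNA delivery is not established. The next steps tell you whether it works.

2. Sequence each junction separately in independently edited pools, because expression and one clean end can conceal errors at the other.

3. Score the indel-free fractions using wide gel cuts and analysis windows, because narrow ones discard faulty alleles.

4. Span the insertion with long reads, because clean junctions do not prove an intact payload.

5. If errors persist, try new guides and recheck both ends, since this fix is unproven.

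6. Proceed to differentiation when both junctions and the insertion rate meet your needs.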